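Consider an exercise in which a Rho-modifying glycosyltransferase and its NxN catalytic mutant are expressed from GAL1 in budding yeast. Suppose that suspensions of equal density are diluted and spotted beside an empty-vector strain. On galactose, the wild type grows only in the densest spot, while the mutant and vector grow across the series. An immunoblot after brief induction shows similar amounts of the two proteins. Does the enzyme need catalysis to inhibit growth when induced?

A catalytic mutant is informative when there is a condition under which it grows and the wild type does not. With certain Rho-modifying glycosyltransferases, galactose fails to provide that condition because it stops both forms, and their difference has to be read on glucose. In this exercise, the mutant grows like the vector on galactose. The induced plate already separates the constructs and can be interpreted in the usual way.

First, establish that the rows are comparable. The standard preparation uses fresh transformants kept in selective glucose medium, adjusted to an A600 of 1.0 and diluted fivefold at each step. Spots of 4 µL are placed together on selective agar and grown at 30 °C for three to five days. Because the suspensions here are matched, a row that ends early indicates poorer growth.

Second, read the vector row. It grows across the series, which shows that the strain and the galactose medium support growth. It also sets the standard against which the other rows are judged.

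Third, compare the wild type with that standard. Growth confined to the densest spot means that the induced construct is strongly inhibitory.

Fourth, read the mutant row. Changing the two catalytic aspartates to asparagine restores growth to the level of the vector, so the inhibition is lost with the catalytic motif.

Fifth, take account of protein abundance. A mutant present in much smaller amounts might spare the cells whatever its activity. The immunoblot already in hand shows similar amounts, which removes that explanation.

These observations are sufficient to answer the question. Present the galactose plate together with the blot, and conclude that growth inhibition under induction depends on catalysis.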